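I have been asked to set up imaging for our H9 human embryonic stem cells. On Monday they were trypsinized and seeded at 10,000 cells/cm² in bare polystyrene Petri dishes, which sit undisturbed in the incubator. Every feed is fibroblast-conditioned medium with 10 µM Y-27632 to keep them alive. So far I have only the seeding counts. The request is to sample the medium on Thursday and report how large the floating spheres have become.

I doubt there will be many spheres. Continuous ROCK inhibition weakens myosin II-dependent junctions, and in conditioned medium it also lets these cells attach to bare polystyrene. Sampling the liquid would miss most of them. The combination matters, since mTeSR would leave them unattached and Matrigel would preserve colonies at this dose.

On Thursday I will focus on the dish floor and count separate cells. They can still self-renew, so I will stain for Oct3/4 and Nanog before calling them differentiated. The evidence comes from one laboratory, so I will inspect the liquid too.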